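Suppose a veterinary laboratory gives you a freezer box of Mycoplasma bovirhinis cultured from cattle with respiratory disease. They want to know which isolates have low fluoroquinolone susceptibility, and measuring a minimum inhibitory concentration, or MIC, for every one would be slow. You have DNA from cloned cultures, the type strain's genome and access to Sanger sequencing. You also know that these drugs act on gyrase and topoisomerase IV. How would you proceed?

Most of you would design gyrA and parC primers from the type strain. You would get beautiful traces, and you could miss about half of the topoisomerase IV mutants. Field isolates often carry a divergent homolog, parC′, and the substitution frequently sits only there. Ordinary parC usually remains, so it amplifies and reassures you.

So first search field genomes with ParC, using tblastn and genetic code 4. Keep the hits near three-quarters identity. Then design three primer pairs, for gyrA, parC and parC′, spanning the resistance-determining regions, with their 3′ ends on flanking differences between homologs. Run all three on every isolate.

In Escherichia coli numbering, a GyrA Ser83 change plus a Ser80 change in either homolog predicts low susceptibility. GyrA alone tells you little, because nearly every isolate may have a change. Predict higher susceptibility only when every ParC homolog present is wild type, and measure MICs for other combinations.

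The evidence is an association in Japanese isolates, so check some of your own calls against MICs.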